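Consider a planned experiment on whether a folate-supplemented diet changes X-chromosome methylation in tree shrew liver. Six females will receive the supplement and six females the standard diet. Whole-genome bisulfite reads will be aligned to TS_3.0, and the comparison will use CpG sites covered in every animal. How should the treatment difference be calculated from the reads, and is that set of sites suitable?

Begin with what a read records. Bisulfite converts unmethylated cytosine so that it is read as thymine, while methylated cytosine is still read as cytosine. If an animal has M methylated and U unmethylated reads at a site, its estimated methylation is p = M/(M + U). When M + U is zero, p is undefined. Comparing animals at the same sites therefore calls for coverage in each.

Next consider what that requirement discards. A site can lack reads through sampling, or because the animal lacks the DNA. The second case matters when the sexes are compared on TS_3.0. Its X includes a male-only block at about 4.54–6.14 Mb, likely misassembled Y, and demanding coverage in both sexes removes the depth signal that reveals it.

In this design, all twelve animals are female. Neither group carries a Y, so there is no male-only signal to lose. The block is absent from both groups alike, and its uncovered sites simply drop out. The usual filter is right, and the calculation follows directly.

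1. Process all libraries identically, removing duplicates and checking bisulfite conversion.
2. Count M and U for every X-chromosome CpG in each animal.
3. Retain the sites that meet the study's ordinary coverage requirement in all twelve.
4. Calculate p for each retained site and animal. Each value pools reads from that female's two X chromosomes.
5. For each site or predefined region, calculate D as mean p in supplemented animals minus mean p in controls. Because both means use the same positions, D cannot reflect a difference in which sites were included.
6. Test the difference with a model that allows for read sampling and variation among animals, such as a beta-binomial model, with the animal as the replicate. Correct for multiple testing.

Keep the shared-coverage filter as planned, and report D with its confidence interval as the estimated effect of the diet.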